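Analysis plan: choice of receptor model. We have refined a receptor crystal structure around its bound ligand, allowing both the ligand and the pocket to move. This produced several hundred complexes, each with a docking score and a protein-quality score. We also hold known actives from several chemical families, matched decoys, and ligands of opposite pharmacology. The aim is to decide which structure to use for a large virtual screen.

Models will be chosen by benchmarking a diverse shortlist, with no filter on ligand RMSD or canonical contacts. Screening uses the empty pocket, so a flipped pose can leave the best model, while a near-native one can lose to the crystal.

We will keep about 25 complexes by the equally weighted sum of their normalized scores. These and the crystal will be encoded as per-residue interaction fingerprints and clustered hierarchically by Jaccard distance, 1 − (shared interactions / interactions in either). Starting at 0.6, we will adjust the cutoff to give a handful of clusters. Every cluster, including singletons and flipped poses, will contribute its best-scoring member.

All three ligand sets will be docked into each representative and the crystal, keeping the best of three runs. For actives against each comparison set, we will report 100 × (A − 1/3)/(2/3), where A is the area under true-positive rate versus the square root of false-positive rate.

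Because refinement favors its own ligand's chemotype, we will also check enrichment by family. Evidence for this approach is limited, so the choice must be confirmed on held-out actives. The crystal stays if it wins.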